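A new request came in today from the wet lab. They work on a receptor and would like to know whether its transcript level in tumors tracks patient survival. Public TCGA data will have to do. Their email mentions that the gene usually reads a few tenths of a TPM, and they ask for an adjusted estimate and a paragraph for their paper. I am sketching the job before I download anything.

A few tenths of a TPM means few reads per tumor. Annotation and read assignment could then move a patient as much as biology does, and a lone hazard ratio would conceal that. Trying other pseudocounts won't help me, since the ranks would stay put.

I therefore need two quantifications that were really processed separately, and two portals might just serve the same one. I'll use Xena's GDC STAR and legacy RSEM files, without logging them again. I am recording STAR as primary here, before seeing outcomes.

After matching primary tumors, by aliquot where possible, I'll drop anyone missing from either file. Then I want Spearman, Pearson and the share on the same side of the median. Correlation can fall to roughly 0.4 for scarce transcripts, though the evidence is too slim to predict this one.

Each source gets standardized within that matched set and goes into an identical continuous Cox model. Their paragraph will give the agreement and both per-SD estimates with intervals. Similar estimates earn "robust to the processing tested." Conflicting conclusions get "processing-sensitive," with STAR still leading, whichever has the smaller p-value.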